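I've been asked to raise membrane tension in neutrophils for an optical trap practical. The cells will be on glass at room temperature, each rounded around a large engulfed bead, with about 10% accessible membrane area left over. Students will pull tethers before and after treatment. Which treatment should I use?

Swelling is the obvious choice, and it relies on enlarging a surface to tighten it. A folded surface may simply open out instead. That is probably why neutrophil-like cells can nearly double in volume with no detectable rise in tether force, although labs disagree, and why swelling alone doesn't prove a rise.

But unfolding needs enough folds. Resting neutrophils have about 100% spare area, and mine will have 10%. Area scales as volume to the two-thirds power, so a volume gain of about 15% uses that up, and further swelling must load the membrane.

Ordinary hypotonic swelling will do, then. I'll dilute in small steps, stop short of lysis, and let the planned tether pulls confirm the rise.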